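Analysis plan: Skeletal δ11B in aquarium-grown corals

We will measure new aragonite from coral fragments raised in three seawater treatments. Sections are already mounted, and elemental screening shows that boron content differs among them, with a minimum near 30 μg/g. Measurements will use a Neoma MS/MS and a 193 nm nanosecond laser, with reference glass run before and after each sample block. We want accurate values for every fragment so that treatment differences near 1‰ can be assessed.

Common practice is to leave the glass settings alone and open up the beam wherever a sample gives little signal. On our system, that would shift those corals towards higher δ11B and could imitate or conceal a treatment effect. Plasma-loading arguments and older instruments point towards a decrease, so they would mislead us even about the direction.

Our governing rule is therefore one beam diameter for all materials. This includes pressed pellets that ablate faster than glass, because equalising diameter controls the bias better here than equalising ablated mass.

First, we will set the diameter using the lowest-boron fragment. We will work within 50–80 μm at 4.5 J/cm² and 12 Hz, seeking around 40 mV of 11B on 10^11 Ω amplifiers for precision better than 1‰.

Second, glass and corals will share fluence, repetition rate and ablation mode. Any block with diameters differing by more than 10 μm will be rerun. If a coral needs a wider beam, the glass will follow and accuracy will be reassessed.

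Third, in a session able to resolve shifts under 1‰, we will fix the glass at the working diameter and analyse a homogeneous carbonate in triplicate below, at and above it. We will calculate bias(d) = δ11B(d) − δ11B(matched diameter) and graph it against the area ratio, (d/d_standard)². We anticipate little change below one and increasing values beyond it. Repeating the series as transects will test for down-hole effects.

Fourth, secondary standards spanning the corals' textures and B/Ca will provide an independent accuracy check. Acceptance requires measured minus accepted values within combined uncertainty and no dependence on signal or B/Ca.

Fifth, the skimmer cone will be cleaned between sessions to prevent bias from deposits.

Because the rise has limited supporting evidence and varies with material and mode, we will use our curve only diagnostically. We will redetermine its direction and magnitude if the tuning or hardware changes.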